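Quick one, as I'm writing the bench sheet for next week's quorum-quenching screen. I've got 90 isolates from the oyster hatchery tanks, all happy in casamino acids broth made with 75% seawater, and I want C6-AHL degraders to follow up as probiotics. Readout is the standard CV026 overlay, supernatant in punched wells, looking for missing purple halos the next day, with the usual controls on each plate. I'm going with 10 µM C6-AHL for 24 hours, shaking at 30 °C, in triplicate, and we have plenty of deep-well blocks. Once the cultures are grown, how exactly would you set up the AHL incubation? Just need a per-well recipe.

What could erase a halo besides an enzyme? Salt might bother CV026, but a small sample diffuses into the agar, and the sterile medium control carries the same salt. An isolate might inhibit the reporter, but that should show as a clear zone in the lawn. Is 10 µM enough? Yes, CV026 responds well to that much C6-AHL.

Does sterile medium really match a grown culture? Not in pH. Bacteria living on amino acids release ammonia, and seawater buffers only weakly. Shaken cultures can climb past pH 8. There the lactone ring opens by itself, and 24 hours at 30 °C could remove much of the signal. Would fresh broth be safe, then? Reasoning can't settle that, but a small amount of experimental evidence suggests that casamino acids broth in 75% seawater can wipe out the halo from 10 µM C6-AHL in a day, even when sterile. All 90 isolates would look like degraders. A cell-free well incubated for the full 24 hours would reveal it, whereas freshly diluted AHL in water would not.

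Do I know that pH is the cause? No. Ring opening is one guess, and some effect of the medium on CV026 is another that I can't exclude after all. Buffered broth is therefore an untested fix. What is known to work is growing the cells in their broth and giving them the AHL in PBS.

For each well, pellet 500 µl of grown culture, remove all the medium and wash once with PBS. Resuspend in 500 µl of 1× PBS containing 10 µM C6-AHL. Shake at about 150 rpm for 24 hours at 30 °C, then spin and load the supernatant. Make the cell-free controls, with and without AHL, in PBS too.

This week, confirm that AHL incubated in your PBS still gives a strong halo. In the screen, count missing halos only where that control is purple and the well's final pH is below 7.5.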